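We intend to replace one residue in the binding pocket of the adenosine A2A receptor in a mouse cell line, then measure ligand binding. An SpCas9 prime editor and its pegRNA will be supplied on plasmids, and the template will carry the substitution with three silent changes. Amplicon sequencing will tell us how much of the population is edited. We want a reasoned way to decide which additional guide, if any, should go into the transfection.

Each read reports how one allele was repaired. The editor writes the change into one strand, and nicking the other encourages repair to keep it. An ordinary PE3 guide also nicks unedited DNA and risks more indels. A PE3b guide matches the edited sequence, so it is designed to act mostly after writing.

Such a guide must overlap the changed bases, which leaves little room for a PAM. The customary search accepts only NGG because SpCas9 recognizes NAG weakly. Weak recognition can be enough, though. There is a site in a mouse cell line where, with plasmid delivery and silent changes, an NAG PE3b guide gives roughly 1.4 times the editing obtained without a nicking guide, with indels well below 1%. That justifies a wider search, but does not establish that NAG beats NGG or helps at this receptor. The choice must come from measurement.

1. Write out the edited sequence with all three silent changes. Find edit-matching guides at NGG and NAG that nick opposite the pegRNA's nick, and list NGG PE3 candidates too.

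2. Set the highest indel frequency the binding assay can tolerate, since lost receptors also reduce binding.

3. Transfect the NAG guide, your best NGG guide and a non-targeting guide in triplicate in the assay cells. Fix the editor, pegRNA and total guide amount so that only the second nick differs.

4. Sequence these and untreated cells. Divide correctly edited reads and indel reads separately by total aligned reads, and judge both against the untreated background.

5. Select the highest editing within your indel limit, even if that means no nicking guide.

6. If editing is clean but low, screen dead guides, whose 14–15-base spacers are designed to bind without cutting, about 30–60 bases from the pegRNA on either strand. The best give about 1.2- to 2-fold more editing. Recheck indels after adding one.

Take the best combination that stays within your limit into the binding assay.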